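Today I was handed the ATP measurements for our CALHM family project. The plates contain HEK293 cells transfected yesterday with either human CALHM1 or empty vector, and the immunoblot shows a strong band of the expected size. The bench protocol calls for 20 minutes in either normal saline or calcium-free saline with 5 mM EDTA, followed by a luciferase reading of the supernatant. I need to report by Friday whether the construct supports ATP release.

I should first ask whether this trigger suits this protein. Brief calcium removal gives false negatives with CALHM6, which can be strongly expressed yet apparently remain inside the cell until recruited. For that channel in macrophages, I would collect for three hours in ordinary medium with poly(I:C), LPS and ARL 67156.

My construct is CALHM1, however. It reaches the plasma membrane in transfected cells and opens when extracellular calcium falls. The bench protocol is appropriate, and I will follow it as written.

I will check that the wells have similar densities, rinse gently, and apply each saline to both sets of cells. After 20 minutes, I will take the supernatants without disturbing the monolayers. Luciferase needs magnesium, which EDTA binds, so I will make sure the reaction has enough and prepare standards in each saline.

My result will be the ATP increase on calcium removal in CALHM1 cells minus the corresponding increase in vector cells. If that is reproducibly positive without extra LDH leakage, I will report that the construct supports release.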